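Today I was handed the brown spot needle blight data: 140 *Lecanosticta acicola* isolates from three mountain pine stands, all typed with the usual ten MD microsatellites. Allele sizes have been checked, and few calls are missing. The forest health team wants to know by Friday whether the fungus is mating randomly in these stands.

Before computing anything, I need to count the real loci. In the reference assembly, MD11 sits inside MD1 and MD6 overlaps MD10, so my ten columns hold eight independent loci at most. Each pair travels together through meiosis, whereas permutation splits it up. That could raise the standardized index of association, r̄d, by roughly 2/45, or 0.04, with no clonality at all. This figure is arithmetic for equally variable markers and fully redundant pairs, so my own bias may be smaller.

I will keep one of MD1 and MD11, one of MD6 and MD10, and the remaining six, preferring clean scoring, then completeness, then diversity. From those eight I will rebuild the multilocus genotypes, confirm that the accumulation curve flattens, and clone-correct. Then I will run poppr's `ia` with 999 permutations on full and corrected data, leading with the corrected result.

Finally, I will swap in the two omitted markers. If only the ten-marker version is significant, I should suspect redundancy. If association survives pruning, I must still consider mixed lineages.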